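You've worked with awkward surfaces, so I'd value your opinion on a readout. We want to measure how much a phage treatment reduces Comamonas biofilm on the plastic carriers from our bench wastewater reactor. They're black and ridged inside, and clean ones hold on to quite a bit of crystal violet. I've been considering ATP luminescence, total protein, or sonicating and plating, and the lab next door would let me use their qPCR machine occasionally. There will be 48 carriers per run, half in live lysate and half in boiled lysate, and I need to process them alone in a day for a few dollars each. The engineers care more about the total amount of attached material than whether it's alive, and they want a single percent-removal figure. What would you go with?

I'd use total protein, extracted in alkali and measured by BCA. It counts live and dead material, reaches inside the ridges, and fits your day and budget. ATP and plating mainly track live cells, while qPCR adds cost and misses most of the matrix.

I'd also split the carriers into 16 each in equal volumes of live lysate, boiled lysate and the plain medium used to make it. Use medium as the baseline, because heated lysate can itself increase biofilm or leave debris on it, inflating apparent removal. That may not happen with Comamonas, so check boiled against medium and report it separately.

1. Rinse each carrier three times in saline to remove loose cells and lysate protein, then drain it.
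2. Submerge it in a fixed volume of 0.1 M NaOH with 1% SDS. Bath sonicate for 10 minutes, heat at 60°C for an hour, and vortex.
3. Assay in duplicate against BSA standards in the same solution, reading at 562 nm.
4. Subtract blanks made from clean carriers exposed to the matching lysate or medium.
5. Calculate percent removal for the engineers as 100 × (1 − mean live-lysate protein / mean plain-medium protein), with a confidence interval.

On a few spare carriers, check that a second extraction recovers little more. Assign carriers randomly, as their loading will vary.

Label the figure as removal of attached protein, since it misses polysaccharide. If carriers hold upwards of about 10 mg of dry solids each, dry weight is the better choice: dry at 105°C if the plastic tolerates it, weigh, strip, redry and reweigh.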